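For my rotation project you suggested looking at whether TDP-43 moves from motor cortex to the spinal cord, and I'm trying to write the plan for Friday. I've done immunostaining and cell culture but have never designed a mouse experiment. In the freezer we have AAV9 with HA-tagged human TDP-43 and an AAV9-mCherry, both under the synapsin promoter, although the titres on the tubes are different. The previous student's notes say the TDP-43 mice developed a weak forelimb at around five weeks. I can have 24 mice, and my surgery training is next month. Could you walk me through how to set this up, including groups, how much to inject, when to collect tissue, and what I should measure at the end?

Design it around finding human TDP-43 in spinal neurons that never received virus. HA in corticospinal axons shows only transport, and weakness could come from cortical damage alone.

1. Confirm that your animal protocol covers the surgery and weakness, with agreed humane endpoints.
2. Retitre both viruses together, and check the previous student's dose.
3. Pilot four mice, two each at 3 × 10^8 and 1 × 10^9 vg per virus. Inject 500 nl at 100 nl/min into one forelimb motor cortex, about 0.3 mm anterior and 1.5 mm lateral to bregma, 0.7 mm deep. Wait five minutes before withdrawing. At four weeks, choose the dose giving good expression without loss of neurons or their spinal axons.
4. Randomise twelve mice to TDP-43 plus mCherry and eight to mCherry alone, matching total vg and balancing sexes.
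5. Perfuse half of each group at two weeks and half at four, before the expected weakness. Record weight and grip strength at baseline and weekly.
6. Stain cortex and cervical cord for HA, mCherry, NeuN and phospho-TDP-43, adding ChAT in the cord. Count HA-positive, mCherry-negative cell bodies blind, by confocal, treating each mouse as one replicate. Look especially at contralateral interneurons, the main corticospinal targets in mice.
7. Count mCherry-positive spinal cell bodies in both groups too. Dying terminals may release virus that transduces their targets, though this is uncertain in the cord, and the mCherry-only mice can't exclude it because their axons stay intact. If mCherry appears in spinal neurons only alongside TDP-43, suspect leakage of virus or protein.
8. Check candidate recipients for vector RNA by in situ hybridisation, since AAV9 itself can travel and mCherry won't mark every transduced cell.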